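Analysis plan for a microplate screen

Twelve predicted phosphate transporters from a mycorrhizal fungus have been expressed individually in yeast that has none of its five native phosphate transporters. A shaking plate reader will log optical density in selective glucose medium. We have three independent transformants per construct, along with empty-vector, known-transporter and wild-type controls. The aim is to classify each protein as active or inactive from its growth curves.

No construct will be classified as inactive from phosphate-only wells, because uptake too weak to sustain growth also gives a flat curve. Precultures will receive 1 mM glycerol-3-phosphate (G3P) as an organic phosphorus supply. After washing and four hours without phosphorus, cells will grow for about 28 hours with 1 mM phosphate, 1 mM G3P, both or neither. Each curve will be compared with the empty vector in the same medium. An advantage appearing only with both sources will suggest weak transport, whereas an equal advantage on G3P alone will not. Because this approach rests on few proteins, radiolabeled phosphate uptake will verify hits.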